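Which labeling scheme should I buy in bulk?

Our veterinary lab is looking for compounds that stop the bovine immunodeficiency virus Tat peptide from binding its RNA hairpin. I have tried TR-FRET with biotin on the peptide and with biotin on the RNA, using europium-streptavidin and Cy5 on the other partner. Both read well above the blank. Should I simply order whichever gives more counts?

Buy whichever format loses signal when binding is disrupted, which may be neither. For HIV-1 Tat-TAR, streptavidin on either partner can produce bright, mostly nonspecific signal that hides inhibitors. Whether that extends to your pair needs checking.

Compare 665/615 nm ratios. Labeled binding-site mutants of each partner should approach the no-peptide background. Unlabeled wild-type partners should compete, and unlabeled mutants should not. If both formats fail, put FLAG-tagged peptide, europium anti-FLAG and a short Cy5 hairpin through the same controls. Fewer counts are acceptable when an inhibitor can remove them.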